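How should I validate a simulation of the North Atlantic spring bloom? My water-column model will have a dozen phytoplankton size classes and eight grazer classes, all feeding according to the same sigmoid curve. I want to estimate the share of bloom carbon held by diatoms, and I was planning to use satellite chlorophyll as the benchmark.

Your eight grazers share one low-prey refuge, the sigmoid curve. In a California Current model, that leaves diatoms scarcest despite decent chlorophyll, while size-dependent thresholds make them dominate inshore. The Atlantic may differ, so check observed biomass by group.

If diatoms fall short, rerun with T = 0.012·V^0.27 mmol C/m³ for grazer volume V in µm³. Replace the sigmoid factor with X/(X + k)·(1 − exp(−ΛX)), where X is preference-weighted prey above T (otherwise zero), k is half-saturation and Λ = 1 m³/mmol C. Keep it if diatoms recover, chlorophyll and grazer biomass remain acceptable, and you can accept few large zooplankton.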